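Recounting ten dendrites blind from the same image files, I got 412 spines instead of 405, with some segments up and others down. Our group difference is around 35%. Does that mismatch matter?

No, that mismatch doesn't matter. Seven spines out of 405 is about 1.7%, which is very good repeatability for manual counting, and your group difference is roughly twenty times larger. Having some segments go up and others down is what you'd expect from borderline calls on faint or overlapping spines, and it gives no sign that your criteria have drifted. Random error like that adds a little scatter, which is already included in your group comparison.

Keep the original counts for the analysis, so every dendrite has been treated the same way, and save the recount as your reliability check. There's no need to redo the rest.

For the methods, report agreement per dendrite as well as overall, because ups and downs cancel in a total. Take the absolute difference between each pair of counts, divide by the pair's mean, and average those ten values as a percentage. You can then write that ten dendrites were recounted blind, with totals differing by 1.7%, and add that figure alongside.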